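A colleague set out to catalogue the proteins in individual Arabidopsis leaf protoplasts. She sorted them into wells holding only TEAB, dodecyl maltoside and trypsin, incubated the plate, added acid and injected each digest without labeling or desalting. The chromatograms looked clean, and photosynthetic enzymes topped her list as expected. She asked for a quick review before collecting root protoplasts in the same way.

Nothing in those wells keeps cysteine reduced. Peptides containing it can remain bridged or become oxidized, so they drop out of the catalogue however clean the chromatograms look. She should count them in a search that treats cysteine as unmodified.

For the next plate, I recommend putting dithiothreitol (DTT) directly into the digestion mix. Alkylation is unnecessary because her samples go straight from digestion into acid, which suppresses reoxidation.

A reasonable first recipe is 1 µL per protoplast of 100 mM TEAB at pH 8.5 with fresh 1 mM DTT, 3 ng/µL trypsin and, to leave fewer sites uncut, 1.5 ng/µL Lys-C. Detergent at 0.01% may be enough. After two covered hours at 50 °C, she should add 3 µL of 0.5% TFA at once, confirm a pH near 2 and refrigerate. Fixed carbamidomethylation must stay off.

Experience across laboratories is mixed, and plant cells may respond differently. Before switching, she should run equally sized protoplasts with and without DTT in random order, with match-between-runs disabled, and confirm that cysteine peptides increase while total identifications hold or improve.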